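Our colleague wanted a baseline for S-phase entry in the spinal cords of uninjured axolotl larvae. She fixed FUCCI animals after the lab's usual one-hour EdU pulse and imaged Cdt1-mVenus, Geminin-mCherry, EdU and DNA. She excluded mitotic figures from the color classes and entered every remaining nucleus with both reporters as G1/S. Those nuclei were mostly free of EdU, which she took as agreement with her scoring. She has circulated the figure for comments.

The images are usable, but the column should read "G1/S or G2/M." The axolotl Cdt1 probe can reaccumulate before division, creating a second period with both colors. Her EdU result cannot exclude this. Cells that finished replication several hours ago miss a one-hour pulse just as cells about to begin do.

She should repeat the experiment with labeling that runs up to fixation and exceeds the roughly 9 hours of G2 plus M, while staying too short for labeled daughters to reach G1/S. Double-positive nuclei with EdU are then G2/M, and those without it are G1/S. Her baseline is the double-positive fraction multiplied by the proportion lacking EdU.

She should expect label in mitoses and most mCherry-only nuclei. Negative mitoses require more time, whereas widespread label in mVenus-only nuclei requires less.

Borrowing a proportion from regenerating cord would be unsafe, since synchronization enriches for G1/S and evidence from uninjured animals is thin. Results also vary among laboratories, so she should watch cells from her own line complete a cycle to confirm the second overlap.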